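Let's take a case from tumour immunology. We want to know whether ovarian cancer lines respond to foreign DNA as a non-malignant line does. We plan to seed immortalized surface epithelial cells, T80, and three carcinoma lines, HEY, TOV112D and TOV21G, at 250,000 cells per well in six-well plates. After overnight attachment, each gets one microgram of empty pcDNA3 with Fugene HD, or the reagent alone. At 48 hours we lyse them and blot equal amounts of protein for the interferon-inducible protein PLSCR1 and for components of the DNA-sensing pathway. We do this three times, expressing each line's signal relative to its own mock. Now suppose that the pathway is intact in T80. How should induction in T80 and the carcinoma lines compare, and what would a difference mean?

One microgram of a 5.4 kb plasmid is roughly 170 billion molecules, or several hundred thousand per cell. If only 0.1 to 1% reaches the cytosol, that still averages hundreds to thousands of copies, each long enough to activate cGAS. Signalling through STING and IRF3 takes hours, and interferon-driven PLSCR1 accumulates over the following day or so. A 48-hour harvest therefore suits PLSCR1, although early phosphorylation may have faded.

Unequal transfection could make a poorly loaded line look unresponsive. However, sensing needs only cytosolic DNA, without the nuclear entry and expression that limit reporter transfection. Secreted interferon also reaches untransfected neighbours, so a responding minority can induce PLSCR1 across the well. Plausible delivery differences of a few-fold could change the size of the response, but abolishing it would take near failure of uptake. That is unlikely in three separate carcinoma lines with this reagent, and labelled plasmid would settle it for any doubtful line.

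PLSCR1 could also be near its ceiling already. A line starting at half its maximum can rise only twofold, whereas one starting at a tenth can rise tenfold. The mock lanes will reveal this, provided their intensities are read alongside the ratios.

T80 should show clear PLSCR1 induction over mock. The carcinoma lines will most likely show weaker or no induction, since DNA sensing is often suppressed in ovarian cancer, although an intact pathway in T80 does not guarantee that for each line. Unless baseline PLSCR1 is already high, such a difference is best read as an impaired response to foreign DNA, somewhere between sensing and interferon-driven expression. Missing cGAS or STING on the blots would suggest where, and induction by added interferon would place the defect upstream of its receptor.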